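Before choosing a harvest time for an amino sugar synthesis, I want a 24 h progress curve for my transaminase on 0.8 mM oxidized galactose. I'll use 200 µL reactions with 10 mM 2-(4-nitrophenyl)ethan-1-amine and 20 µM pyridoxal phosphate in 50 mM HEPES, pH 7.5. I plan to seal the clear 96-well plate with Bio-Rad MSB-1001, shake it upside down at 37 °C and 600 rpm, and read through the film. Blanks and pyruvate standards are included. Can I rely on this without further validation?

Yes. Under those conditions the red precipitate gathers on the film in a transparent layer, and absorbance at 440 nm tracks product about linearly between 0.1 and 1.0 mM. Oxidized galactose is an established substrate for these time courses, and your loading keeps full conversion inside the calibration.

Let the pyruvate standards react to completion over 24 h, and use their final readings to convert all your time points. Their earlier readings may reflect incomplete conversion. Don't assign concentrations to sample points below the lowest standard.

Whenever you read, set the plate upright, average nine positions per well, and put it back on the shaker film side down. Leave that one seal in place from start to finish. If you resuspend the wells and fit another, your accumulated signal goes into the waste with the old one.

Separate checks of film and liquid are meant for samples such as viscous or insoluble materials, and your dilute galactose solution doesn't call for them. Run the plate as planned, and take the earliest time at which the curve levels off as your harvest time.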